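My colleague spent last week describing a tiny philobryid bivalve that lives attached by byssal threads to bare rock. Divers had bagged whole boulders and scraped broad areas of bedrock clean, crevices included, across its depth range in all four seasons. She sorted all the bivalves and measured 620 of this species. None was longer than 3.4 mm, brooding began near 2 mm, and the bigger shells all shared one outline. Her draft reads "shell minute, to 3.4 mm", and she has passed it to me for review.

These animals live on bare rock, and the divers collected everything on it. Uniformly small, mature shells can mislead when a species burrows and the gear skims the sediment or samples little of it, leaving larger, differently shaped individuals uncollected. Here there is no buried layer to miss, and broad, complete clearances throughout the year gave large animals every chance to appear. Her measurements support the usual interpretation. I would accept "shell minute, to 3.4 mm" unchanged and use the bigger shells to illustrate adult form.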